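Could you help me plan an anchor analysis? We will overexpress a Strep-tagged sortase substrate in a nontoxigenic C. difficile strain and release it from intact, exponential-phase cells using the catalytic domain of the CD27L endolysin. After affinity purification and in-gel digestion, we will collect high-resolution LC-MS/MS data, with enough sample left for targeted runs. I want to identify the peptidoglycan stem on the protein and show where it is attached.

Most people would first calculate amidase products, all beginning at L-Ala, and accept the closest precursor. Here that gives a perfect match to the wrong stem. Stems released this way lack L-Ala and begin at D-Glu, and the main one, a tetrapeptide minus its first alanine, has the formula of an untrimmed tripeptide.

1. Write out candidate stems, including dimers, with and without L-Ala. The difference is 71.037 Da per stem. Keep both sets, since the trimming is established for only one overexpressed, tagged protein in one strain.

2. Calculate your protein's last peptide so that it stops at the sorting-motif threonine, and add each stem. Expect the strongest signal at +372.164 Da, comprising Ala, Glu and meso-diaminopimelate (mDAP).

3. Look at the same retention time for weaker forms. The alanine-free stem adds 301.127 Da, the glycine-ending stem 358.149 Da, and the dimer with one alanine 673.292 Da.

4. Fragment the main ion, and give this step the most attention. Loss of Glu (129.043 Da) with Ala retained leaves y ions carrying an extra 243.122 Da and places Glu first. An accompanying 89.05 Da loss supports Ala at the C terminus. In an untrimmed tripeptide Glu is internal, so the predicted losses are Ala (71.037 Da) or Ala and Glu together (200.080 Da).

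5. Compare those ions with what your peptide's own residues could yield. Count only ions that require the stem and agree with each other.

6. Target the alanine-free form to confirm the attachment site. You want threonine-containing y ions carrying only mDAP (+172.085 Da), which the main form may not give.

In the write-up, say that stereochemistry is inferred from known wall chemistry and that the spectra do not identify which enzyme removed L-Ala. Report Glu first if you see both Glu loss with Ala retained and the 89.05 Da loss. Report L-Ala first only if the untrimmed pattern appears instead. With conflicting or missing fragments, give the composition and leave the order open.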